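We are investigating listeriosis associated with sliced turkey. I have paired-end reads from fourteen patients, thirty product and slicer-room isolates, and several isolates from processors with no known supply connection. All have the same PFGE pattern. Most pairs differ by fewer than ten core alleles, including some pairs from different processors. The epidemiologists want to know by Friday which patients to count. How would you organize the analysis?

Data like yours arise when one lineage spreads to several plants and keeps mutating in each. Some descendants change more than others, so two turkey isolates may differ more than either does from an outsider. Allele cutoffs and UPGMA can then count that outsider. Base your list on shared descent.

1. Add an outgroup with the same sequence type but another PFGE pattern.
2. Merge assembly-based and assembly-free calls, ignoring missing loci pairwise. Assembly-free core calls alone can lose the separation.
3. Build a rooted neighbor-joining tree, which permits unequal rates. Provisionally count patients inside the clade holding the plant isolates and exposure-linked cases. This is the central decision.
4. Always confirm with whole-genome MLST or SNPs. For SNPs, map to a close, preferably closed reference, filter clusters of three or more variants within 1,000 bases, and build a bootstrapped maximum likelihood tree. Recount without the outgroup.
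5. Inspect reads where methods disagree, and finalize the list with exposure and traceback information.

Evidence for this approach is limited, and neighbor joining may also fail. Verify that the other processors fall outside, and identify the variants separating them from every member.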